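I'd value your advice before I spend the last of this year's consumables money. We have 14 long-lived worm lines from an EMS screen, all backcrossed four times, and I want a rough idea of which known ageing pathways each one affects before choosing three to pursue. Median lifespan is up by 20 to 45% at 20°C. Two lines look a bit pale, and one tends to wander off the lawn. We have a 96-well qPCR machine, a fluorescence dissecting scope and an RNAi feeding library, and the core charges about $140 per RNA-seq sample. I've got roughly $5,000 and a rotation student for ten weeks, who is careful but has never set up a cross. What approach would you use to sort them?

I'd sort them by RNAi epistasis and simple phenotyping, then spend most of the money on whole-genome sequencing. Neither needs a cross, and EMS screens often return known genes that you can recognise from sequence. Triplicate RNA-seq on all 14 plus the parent would cost $6,300.

Send DNA from every line and your parental strain in the first fortnight, aiming for 30-fold coverage. Budget roughly $2,000 to $2,500, subject to a quote. After four backcrosses, clusters of remaining EMS variants should suggest candidate intervals. Meanwhile, have the student score pumping, development time, brood size, dauer formation at 25 and 27°C, and DiI filling. Slow pumping in the pale lines would suggest eat mutants, failed dye filling in the wanderer a cilia defect, and slow development with sluggish rhythms a mitochondrial mutant.

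By week three, start lifespans on empty vector and daf-16 RNAi, with about 80 worms per condition across three plates, scored blind every other day. That's around 2,400 worms, so stagger two blocks, each including the parent and daf-2(e1370). Compare percentage extension over the parent on the same RNAi, since daf-16 knockdown shortens normal lifespan too. Plate extra wanderers, as you'll lose some up the walls. Follow up lines that stay long-lived with pha-4 and skn-1 RNAi from adulthood, though this may outlast the rotation.

A qPCR panel of sod-3, mtl-1, hsp-6 and gst-4 on three batches of young adults adds quick clues for about $800. Match worms by stage, and trust positives more than negatives, because whole-worm measurements can miss tissue-specific responses. If scoring time is tight, run this first to prioritise the lifespans. Keep any line that fails dye filling in the daf-16 test regardless, since a cilia mutant such as daf-10 can need daf-16 without inducing sod-3 or mtl-1. For such a line, add the DAF-16-repressed genes dod-24 and dod-17, treating a fall only as a clue because they have other regulators.

Allow $700 for plates and reagents and keep the rest for confirmation. I'd choose three healthy lines with robust extension, favouring those without an obvious hit in a known ageing gene.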